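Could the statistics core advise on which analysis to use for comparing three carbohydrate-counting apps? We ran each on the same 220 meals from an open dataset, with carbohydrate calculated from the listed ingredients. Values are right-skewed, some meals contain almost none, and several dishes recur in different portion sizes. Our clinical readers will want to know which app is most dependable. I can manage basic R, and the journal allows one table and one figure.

Use mean absolute error in grams as your primary measure, and compare the apps with a paired bootstrap that resamples whole dishes. Grams relate directly to insulin dosing, whereas percentage errors explode near zero. The bootstrap accommodates both the skew and the repeated dishes.

Before scoring, check that ingredient weights are plausible and sum to any stated totals, since one grossly inflated weight can make all three apps look inaccurate and biased low. Inspect flagged meals' photographs, and correct or exclude only on evidence independent of the apps. If anything changes, tabulate results against both original and corrected values, noting how many meals were affected.

In R, sample dish IDs with replacement 2,000 times, keeping all portions and all three apps together and retaining duplicate draws. Calculate the three pairwise differences each time and take percentile intervals, using 98.3% intervals to allow for three comparisons.

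In the table, give each app's mean absolute error, signed bias, percentage of meals within 10 g and percentage more than 20 g out, with the pairwise differences beneath. Fix those thresholds beforehand and count any failed estimates. Separate large overestimates from underestimates, because overestimates risk hypoglycaemia.

For the figure, plot error against reference carbohydrate in three panels with shared axes and a shaded band 10 g either side of zero.

Call an app most dependable if it has both lower error and fewer large misses, and say so if the intervals leave the ranking unresolved. If a reviewer wants a conventional test, run friedman.test on the per-dish mean absolute errors. Note that your reference is calculated, and that the apps may have been trained on this open dataset.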